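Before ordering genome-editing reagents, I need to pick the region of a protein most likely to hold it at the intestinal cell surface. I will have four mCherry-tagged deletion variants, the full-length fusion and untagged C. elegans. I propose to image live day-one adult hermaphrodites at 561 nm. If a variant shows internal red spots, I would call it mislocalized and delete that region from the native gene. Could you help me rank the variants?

Your ranking depends on those spots being mCherry. Gut granules also shine at 561 nm, so a merely faint variant could look trapped inside the cell. Briefly fixing day-one adult hermaphrodites in 95°C water eliminates most of this visible background.

Test all five fusions separately. Heat preserves certain reporters and displaces others, and the full-length protein's survival does not guarantee a deletion's.

From every line, including the untagged one, take about five worms to image live and five to fix. Keep levamisole out of the heated tubes, because it can distort nuclei. The ideal exposure is still open, so start with about 1 ml of preheated water for a few seconds to a minute and cool promptly. Use one imaging day and one set of acquisition and display settings. Confirm that untagged guts darken, then compare each fusion's pattern away from granules.

Score any heat-disrupted variant live, trying optical separation of the signals. Score the survivors fixed, by location, and order reagents for the deletion that most clearly moves the protein off the surface.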